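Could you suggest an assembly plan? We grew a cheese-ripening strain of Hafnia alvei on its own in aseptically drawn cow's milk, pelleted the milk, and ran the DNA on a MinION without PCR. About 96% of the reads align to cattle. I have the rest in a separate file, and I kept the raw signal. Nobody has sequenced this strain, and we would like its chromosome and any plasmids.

Relatives of E. coli, including Hafnia, carry 6-methyladenine (6mA) at Dam sites, whereas cattle do not, and calling it needs no bacterial reference. Failure to align is weaker evidence: your leftover file will include bovine repeats, which can tangle contigs and masquerade as plasmids.

Basecall again with a 6mA model, keeping the MM and ML tags. Assemble only non-cattle reads with at least three confidently called Dam sites (probability above 0.8 or below 0.2), at least half of them methylated. These cutoffs are unvalidated, so adjust them until almost no cattle-aligned reads would pass.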